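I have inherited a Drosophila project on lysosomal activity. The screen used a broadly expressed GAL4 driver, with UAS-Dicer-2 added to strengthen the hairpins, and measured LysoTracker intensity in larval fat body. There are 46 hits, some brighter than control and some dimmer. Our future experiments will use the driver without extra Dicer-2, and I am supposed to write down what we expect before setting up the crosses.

The natural first move is to multiply every effect by some fraction, allowing for milder knockdown and for having picked the extremes. That probably describes many of these genes. But it only lets an effect change sign near zero, so I would end up discarding a strong opposite result as a bad cross.

Extra Dicer-2 could change where silencing works, particularly in neurons, as well as how deep it goes. Either might flip the outcome. I will therefore forecast many weaker hits plus a separate, small class of reversals, possibly large ones. I am borrowing from thin evidence in worms, so our crosses must establish whether flies do this.

I'll run both backgrounds together, stage matched, and calculate log2(knockdown / that background's control), testing two-sided. Confidence intervals on opposite sides of zero earn a fresh cross and a look for sick larvae. If the flip repeats, I'll weaken knockdown while keeping Dicer-2. Recovering the driver-only direction would implicate depth. Otherwise I'll compare fat body and neuronal drivers.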